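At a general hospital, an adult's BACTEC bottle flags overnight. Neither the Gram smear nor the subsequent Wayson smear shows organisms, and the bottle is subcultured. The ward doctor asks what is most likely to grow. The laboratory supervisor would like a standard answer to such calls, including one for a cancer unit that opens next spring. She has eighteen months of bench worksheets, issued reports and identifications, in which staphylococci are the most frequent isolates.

Question 1. What should the doctor be told tonight, and why?

Most such bottles grow nothing, but if this one grows, yeast is the best provisional guess. Expect yeasts in roughly half of those that grow, chiefly Candida albicans. Two blank smears do not exclude candidemia, so staff should watch the plates for yeasts. Answering "staphylococci" overlooks how rarely they are missed. Wayson also recovers most overlooked Gram-negative bacteria but only around a fifth of overlooked yeasts.

Question 2. How should the supervisor obtain her own figures?

She should link each flagged culture to its first Gram reading, Wayson reading and identification, dropping quality control samples. The worksheets are the right source, because an issued Gram result may have been revised after Wayson.

For each group, with C. albicans apart from other yeasts, she counts isolates seen on the first Gram (G), seen only after Wayson (W), and seen on neither (M). She then calculates the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and the group's M as a fraction of all M. Working group by group matters most, because an excellent overall sensitivity can conceal poor detection of an uncommon organism.

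Finally, she confirms that rescued, missed and no-growth cultures sum to all eligible cultures with a negative first smear. If confidence intervals leave the ranking uncertain, she adds more years.

Question 3. How can she forecast for the cancer unit, and what limits apply?

She multiplies each group's expected prevalence there by its double-miss rate, then divides each product by the sum of the products. The provisional figure of one half has a narrow basis and may not suit children, other bottles or other stains, so local counts should replace it. If yeasts lead, acridine orange is worth evaluating, although it needs a fluorescence microscope. Some of Wayson's apparent benefit may simply come from looking twice.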